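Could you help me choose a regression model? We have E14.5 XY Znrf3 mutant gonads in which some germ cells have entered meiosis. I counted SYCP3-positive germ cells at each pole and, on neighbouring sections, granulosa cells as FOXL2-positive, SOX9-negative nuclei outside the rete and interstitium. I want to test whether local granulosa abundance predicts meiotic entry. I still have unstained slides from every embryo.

Fix the predictor first. It probably includes supporting-like cells, which expand in this mutant, gain Foxl2 and seem to reach the poles despite your exclusions. You could credit granulosa cells with another population's association.

Stain your remaining slides for FOXL2, SOX9 and PAX8. Count even faint PAX8 above negative-control background, since Foxl2-rich supporting-like cells express little. Enter FOXL2-only candidates and FOXL2/PAX8 cells as separate predictors, grouping poles by embryo.

This staining is unvalidated and no known marker gives a clean split, so any granulosa-specific conclusion stays tentative until single-cell transcriptomes from mutants and matched controls establish which populations are present.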